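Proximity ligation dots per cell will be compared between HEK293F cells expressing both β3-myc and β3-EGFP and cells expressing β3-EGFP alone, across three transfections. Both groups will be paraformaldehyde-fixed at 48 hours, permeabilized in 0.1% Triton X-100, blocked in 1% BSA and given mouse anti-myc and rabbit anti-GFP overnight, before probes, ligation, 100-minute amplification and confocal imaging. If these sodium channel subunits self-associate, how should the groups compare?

A dot forms when two antibody-bound probes lie close enough to template a DNA circle, which allows the tags to be up to roughly 40 nm apart. The readout therefore responds to proximity, and self-associated β3-myc and β3-EGFP should readily satisfy it.

Non-specific binding could also bring probes together, and anti-myc may recognise some endogenous c-Myc. However, both groups receive the same antibodies and probes, and the β3-EGFP-only cells contain abundant anti-GFP target for any stray mouse antibody to pair with. They therefore measure this background well, provided EGFP expression is similar. To erase the difference, stray binding would have to rival specific labelling of an overexpressed myc tag. That is unlikely with titrated antibodies, especially as endogenous c-Myc is mainly nuclear and β3 is in membranes.

The other consideration is what would appear if β3 did not self-associate. Both constructs would still share the endoplasmic reticulum and plasma membrane. At a rough overexpression density of 100 to 1,000 molecules per square micrometre, a 40 nm radius would contain about 0.5 to 5 neighbours by chance. Crowding could thus give appreciable signal that the single-tag control cannot reproduce. This would not reverse the predicted difference, but it limits what can be inferred from it.

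If the subunits self-associate, co-expressing cells should show clearly more dots per cell in all three transfections, probably several-fold or more, while β3-EGFP-only cells should show few. Counts should come from EGFP-positive cells of comparable brightness, bearing in mind that dots may merge in the brightest. That result would demonstrate proximity consistent with self-association. Claiming specific association would also require an excess over an unrelated myc-tagged membrane protein with matched expression and location.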